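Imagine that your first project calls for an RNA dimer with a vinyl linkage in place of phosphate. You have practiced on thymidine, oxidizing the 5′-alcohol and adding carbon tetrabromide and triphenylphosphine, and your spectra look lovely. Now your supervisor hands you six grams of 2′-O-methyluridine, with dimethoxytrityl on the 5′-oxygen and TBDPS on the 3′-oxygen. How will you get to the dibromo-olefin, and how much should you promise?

Most of you would pull off the trityl and repeat what worked. You would probably get very little olefin and a very polar spot, which stays there however long you heat it. One idea is that the methoxy group puckers the sugar so that the aldehyde can react with its own uracil. That is only a hypothesis, but the remedy is practical: put a benzoyl on N3 first.

Do it while the trityl is still on, or you will esterify the alcohol too. Use 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, for three to four hours at room temperature. Work it up, remove the trityl with 3% trichloroacetic acid and triethylsilane, and check by NMR that the imide NH is gone.

Now return to familiar ground. Oxidize with 2.5 equivalents of IBX in hot acetonitrile, behind a shield, and add the crude aldehyde to two equivalents of carbon tetrabromide premixed with four of triphenylphosphine. Expect about half through those two steps, and promise about a third of your starting moles.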